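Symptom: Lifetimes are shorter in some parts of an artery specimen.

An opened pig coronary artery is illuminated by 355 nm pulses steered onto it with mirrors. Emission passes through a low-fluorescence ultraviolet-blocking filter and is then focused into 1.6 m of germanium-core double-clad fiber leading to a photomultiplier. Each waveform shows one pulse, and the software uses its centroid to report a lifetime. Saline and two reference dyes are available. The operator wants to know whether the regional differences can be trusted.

Assessment: Falsely short lifetimes can occur when one germanium-core fiber both delivers ultraviolet light and collects emission. Its launch end then fluoresces, giving a burst that leads the tissue signal by about 10 ns per meter of fiber and must be excluded with a time gate.

Here, the excitation reaches the artery by mirrors and is blocked before the collection fiber. No appreciable ultraviolet enters the glass, so there is no launch burst to remove. The ordinary centroid of the whole pulse is appropriate, and extra fiber would bring no benefit.

Action: Carry out the standard calibration and analysis.

1. Check that the detector responds linearly at the brightest site. Attenuating the emission should change the pulse height without changing its shape.
2. Record saline at the same settings to check for room light and fluorescence from the dish.
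3. Estimate the constant baseline from the samples preceding the pulse, and subtract it.
4. Calculate the centroid ΣtI(t)/ΣI(t), where I(t) is the corrected intensity at time t. Cover the complete rise and five to seven lifetimes afterward, since cutting off the tail shortens the result.
5. Place the first dye at the specimen position. Its centroid minus its known lifetime gives the instrument delay t₀. Repeat this for every spectral channel.
6. Subtract t₀ from each tissue centroid to obtain the intensity-weighted mean lifetime. Keep the optical path and detector voltage the same as during calibration.
7. Process the second dye as an unknown, and confirm that it gives its accepted lifetime.
8. Revisit several sites with short and long lifetimes to estimate repeatability.

Interpretation: If the standard reads correctly and the regional differences clearly exceed the scatter between repeats, report them as differences in the tissue's fluorescence. If the standard is wrong, check trigger stability and dye preparation, and then recalibrate.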